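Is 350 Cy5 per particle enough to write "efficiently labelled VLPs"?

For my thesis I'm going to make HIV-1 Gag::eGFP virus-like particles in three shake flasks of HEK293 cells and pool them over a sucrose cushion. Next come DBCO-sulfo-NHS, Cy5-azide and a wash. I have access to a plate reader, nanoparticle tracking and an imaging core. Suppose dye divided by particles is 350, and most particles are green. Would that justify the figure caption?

Your caption would assign the dye to the wrong particles. The cushion also collects extracellular vesicles (EVs), which resemble VLPs in size and density. In this system the EVs, despite being the minority, receive most of the label. Roughly nineteen VLPs in twenty show no detectable Cy5, even when the average runs into the hundreds. One possible reason is that EVs offer the NHS ester more or different membrane proteins, but the procedure below works whatever the cause.

When you transfect, give extra flasks a noncoding plasmid and process their medium identically. That is your mock EV stock.

Run nanoparticle tracking on the Gag pool in both scatter and fluorescence modes, and subtract green particles from the total to get EVs. Set the pool to 1.22 × 10^12 total particles/mL. Match the mock to just the EV portion of that concentration.

Label three aliquots of each stock, with no-DBCO controls beside them. Use PBS at pH 7.4 and 37 °C with agitation, allowing 24 hours for 82.6 μM DBCO-sulfo-NHS and then 12 hours for 35 μM Cy5-azide. Spin through 30% sucrose to leave free dye behind, and count again. Convert fluorescence to dye with Cy5 standards and take off the control values.

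Now compare two ratios:

A = dye in the Gag pool / EVs in the Gag pool

B = dye in the mock / EVs in the mock

Expect A to be close to B, which means the EVs alone can explain your reading.

Finally, have the core take super-resolution images in both channels. Count the GFP particles carrying Cy5, regarding peaks over 200 nm apart as separate objects. That is the only labelling you can attribute to VLPs.

Drop "efficiently labelled". Caption your bulk value "mean Cy5 per particle, VLPs and EVs combined", and print the imaged percentage of labelled VLPs next to it.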